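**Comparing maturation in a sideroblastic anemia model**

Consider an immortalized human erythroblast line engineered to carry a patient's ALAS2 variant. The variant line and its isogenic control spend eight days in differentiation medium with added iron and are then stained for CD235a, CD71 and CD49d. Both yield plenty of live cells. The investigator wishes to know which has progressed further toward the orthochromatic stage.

The question is settled at the microscope. Although CD71 and CD49d decline in normal differentiation, heme-poor, iron-laden cells may display less of both while being less mature. Two markers exposed to one metabolic disturbance cannot verify each other.

Prepare May-Grünwald-Giemsa cytospins, conceal their identities, and tally each stage from proerythroblast onward. Give priority to shrinking cell size and condensing chromatin, since heme shortage alters the cytoplasm's tint. Document iron loading with Prussian blue and a labile iron probe.

Next, test the ranking by including 1 mM 5-aminolevulinic acid during differentiation. This bypasses ALAS2, so a heme-dependent defect should ease, with more heme, more mature forms and fewer ring sideroblasts.

If the variant lags, each subsequent assay needs a younger control culture whose morphology is no more advanced. This takes the place of marker sorting.

The discordance has been little studied, and iron's role in it is unproven. Report both readouts for each new model. Marker staging remains suitable for unperturbed cells and wherever morphology has validated it.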